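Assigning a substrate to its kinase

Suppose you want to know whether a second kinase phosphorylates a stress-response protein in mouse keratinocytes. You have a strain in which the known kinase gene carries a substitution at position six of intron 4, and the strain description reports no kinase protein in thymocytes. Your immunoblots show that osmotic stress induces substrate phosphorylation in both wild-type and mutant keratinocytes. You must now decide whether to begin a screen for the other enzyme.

The case for a screen rests on the known kinase being absent from keratinocytes, and nobody has shown that. A change beyond the first two bases of an intron often weakens the donor site without abolishing it. All coding exons remain, so some correct message may form, and an in-frame exon skip may give nearly complete protein. Because splicing varies among cell types, a blank thymocyte lane does not carry over. Assume that mutant keratinocytes contain some kinase, stressed or not, and proceed as follows.

1. Determine which possible products keep the epitope of your kinase antibody. Each skipped codon removes about 0.11 kDa, so losing 30 codons removes about 3 kDa, which may be invisible in a large protein.

2. Obtain keratinocytes with a validated deletion of the kinase. This is the step that matters most. Prepare untreated and stressed samples of wild-type, splice-mutant and deletion cells, lyse them directly in denaturing buffer, and run all six together.

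3. Probe for total and phosphorylated kinase, since a protein can be present without being phosphorylated. Use parallel membranes. Peroxide quenching leaves the first antibody bound, where it may obstruct the second.

4. Read the deletion lanes first. A band missing there but present in the other two genotypes indicates residual kinase. A band shared by all three suggests cross-reactivity.

5. Estimate the residual fraction as (mutant total signal / its loading signal) divided by (wild-type total signal / its loading signal).

6. If kinase persists, use the deletion cells to ask whether the substrate is still phosphorylated.

Phosphorylation that survives the deletion justifies a screen. If it disappears, leftover activity of the known kinase is the simpler explanation. A residual band alone proves neither full length nor function, and some splice mutants do turn out to be true nulls.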